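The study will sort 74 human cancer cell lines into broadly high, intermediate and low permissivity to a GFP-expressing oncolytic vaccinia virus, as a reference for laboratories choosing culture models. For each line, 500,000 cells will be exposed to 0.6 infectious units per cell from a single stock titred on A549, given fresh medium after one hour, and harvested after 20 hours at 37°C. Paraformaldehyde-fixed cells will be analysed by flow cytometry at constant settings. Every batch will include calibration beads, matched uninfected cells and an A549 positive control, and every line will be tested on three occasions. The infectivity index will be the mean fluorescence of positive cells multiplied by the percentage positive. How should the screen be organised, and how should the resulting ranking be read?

Let's start with what this assay assumes. It suits adherent cells like A549, which stay put during medium changes and yield intact single cells. Most cancer lines qualify, but vaccinia loosens infected cells, so we pool floating and attached cells at harvest and spin any suspension lines when changing medium.

Could our dose flatten the differences? At 0.6 units per cell, Poisson statistics give about 45% initial infection in A549. A line five times less susceptible gives about 11%, and one three times more susceptible about 83%, so we have room both ways. Secondary spread may crowd the top by 20 hours, but brightness still helps separate those lines. Cell size also affects brightness, though probably only enough to move borderline lines between such broad classes.

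So we can run this as planned, spreading tissue types across batches, infecting healthy, growing cultures in equal volumes and keeping the brightest cells on scale. We gate against each line's uninfected control, calibrate with beads, normalise to that batch's A549 and report both components alongside the index. We then read the three classes as a useful guide to infection and viral gene expression at this dose and time, treating close neighbours as ties. Virus yield and killing would need their own measurements.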